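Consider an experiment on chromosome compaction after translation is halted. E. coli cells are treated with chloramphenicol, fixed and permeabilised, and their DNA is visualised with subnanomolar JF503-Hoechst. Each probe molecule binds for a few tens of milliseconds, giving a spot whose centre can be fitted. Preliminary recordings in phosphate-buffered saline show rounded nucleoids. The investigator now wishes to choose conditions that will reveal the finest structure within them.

An imaging buffer can influence both when a dye emits and how brightly it does so. In PAINT, binding takes care of the timing, which makes saline look adequate. Brightness nevertheless remains sensitive to the solution.

The preferred medium consists of 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl. It is made fresh, corrected to pH 8.0 following the addition of MEA, and used without an oxygen scavenger. Hoechst conjugates of JF503, JF549 and JF646 all deliver more photons per frame in it than in saline. For JF503, the most responsive, positional uncertainty falls to roughly two-thirds of its former value. Although thiols switch many fluorophores off, the binding events of these probes keep similar durations.

The benefit is verified by viewing the same cells in each medium under identical conditions, with at least three intervening washes. Photon counts and nearest-neighbour precision are assessed before localisations are merged, and event lengths are inspected for shortening. Which ingredient is responsible remains unknown, and the advantage should not be presumed for other dyes or living cells.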